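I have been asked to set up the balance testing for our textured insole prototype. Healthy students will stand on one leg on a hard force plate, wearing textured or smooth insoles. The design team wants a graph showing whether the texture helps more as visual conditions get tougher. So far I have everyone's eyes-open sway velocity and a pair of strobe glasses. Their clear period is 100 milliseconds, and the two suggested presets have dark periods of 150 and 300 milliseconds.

I need to know whether the second preset really is tougher. Occlusion, dark / (clear + dark), goes from 60% to 75%, but frequency, 1000 / (clear + dark), drops from 4 to 2.5 Hz. With both changing, I have no single difficulty axis. Healthy sway in this stance tends to level off by about half occlusion, so equal insole benefits could simply reflect equal challenges. I will plot the presets as categories and pilot them in counterbalanced order, alongside eyes-open and eyes-closed trials. I will check both insoles, since texture might alter the plateau.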